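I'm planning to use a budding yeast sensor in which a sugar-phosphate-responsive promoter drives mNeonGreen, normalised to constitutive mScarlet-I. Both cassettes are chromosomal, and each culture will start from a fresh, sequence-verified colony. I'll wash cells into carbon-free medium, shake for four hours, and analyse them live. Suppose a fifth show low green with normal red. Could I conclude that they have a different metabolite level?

Best answer: People will suggest that those cells have lost the construct, but verified integrations in fresh clones make that implausible at such a frequency. Look instead at the chain between metabolite and measurement, all of which runs inside the cells you are stressing. If the stress weakens a late link, you will attribute the loss to the first. Enzyme kinetics offers an example: a mutation can slow the reaction used to catch an enzyme's closed state, making closure itself seem slow.

Your late link is light emission. Glucose withdrawal strongly acidifies part of a yeast population, and even constitutive mNeonGreen becomes dim and uneven while mScarlet-I stays bright. Acid quenching is the likely explanation, notwithstanding their similar commonly quoted pKa values. You could get exactly your pattern with no difference in metabolite or promoter activity, so the conclusion wouldn't follow.

Use mScarlet-I as the sensor's output, revalidate it against a known stimulus, and divide red height by forward-scatter height after excluding doublets and budding cells. Check that a constitutive red control gives one peak after the same wash. Replace mNeonGreen with the pH probe pHluorin2, since their spectra overlap, and fit two Gaussian components to the pH signal at four and eight hours. Entertain a metabolite difference only if those groups still differ in red over scatter.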